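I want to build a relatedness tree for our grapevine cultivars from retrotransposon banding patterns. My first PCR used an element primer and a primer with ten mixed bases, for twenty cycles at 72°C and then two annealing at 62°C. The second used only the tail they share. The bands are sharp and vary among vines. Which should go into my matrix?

Discarding most bands as random-primer noise would strip real insertions from your tree. Junctions need one inefficient priming by the mixed primer, while background needs two, which your two permissive cycles should rarely allow. Hold that cycle count fixed for every cultivar. Reamplify first-round controls containing each primer alone, and use one permissive cycle if the mixed primer yields bands. Once the controls lack bands, score every reproducible sharp band without nesting. Evidence outside maize is lacking, so clone a few and confirm that they span the element's end.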